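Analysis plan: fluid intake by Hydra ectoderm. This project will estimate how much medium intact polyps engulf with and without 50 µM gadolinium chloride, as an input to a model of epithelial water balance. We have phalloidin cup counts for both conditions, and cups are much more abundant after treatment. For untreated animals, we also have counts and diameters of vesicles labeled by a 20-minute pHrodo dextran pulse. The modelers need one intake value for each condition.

Intake will be estimated from dextran-filled vesicles. We will not multiply control intake by the cup ratio, because cups also accumulate when they last longer or fail to close. Gadolinium at this dose enriches cups in intact Hydra without detectably increasing filled vesicles, so that scaling would probably inflate the model's input severalfold.

1. Both conditions will provisionally receive the control value. The treated value will be marked as an assumption, since the evidence is thin and allows a modest change.
2. We will pulse treated and control animals in parallel, using at least three independent preparations of about ten animals per condition. Animals will be washed, relaxed in 2% urethane and imaged immediately.
3. Apparent intake will equal summed vesicle volume divided by imaged area and pulse duration, with animals nested within preparations. The measured treatment ratio and its confidence interval will replace the assumption.
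4. If cups rise while vesicles do not, we will repeat the pulse with pH-insensitive dextran, because poorly acidified vesicles could escape detection with pHrodo.

Cup density will be reported as a separate outcome.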